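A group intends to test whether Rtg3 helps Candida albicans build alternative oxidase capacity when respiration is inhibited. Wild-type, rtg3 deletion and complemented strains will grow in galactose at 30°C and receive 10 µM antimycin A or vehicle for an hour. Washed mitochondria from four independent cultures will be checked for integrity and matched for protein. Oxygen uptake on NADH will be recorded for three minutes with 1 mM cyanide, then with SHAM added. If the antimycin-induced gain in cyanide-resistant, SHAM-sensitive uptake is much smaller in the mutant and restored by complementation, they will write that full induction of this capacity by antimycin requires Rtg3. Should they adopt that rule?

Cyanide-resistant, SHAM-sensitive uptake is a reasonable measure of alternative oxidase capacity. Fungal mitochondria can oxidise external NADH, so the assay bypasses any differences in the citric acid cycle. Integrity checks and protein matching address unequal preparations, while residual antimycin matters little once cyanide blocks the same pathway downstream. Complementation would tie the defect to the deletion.

Might the measurement itself induce the oxidase and blur the difference between strains? That would deserve attention if intact cells were incubated with cyanide, since two inhibitors need not signal through the same regulators. However, the cells have been broken and their mitochondria washed before any cyanide is added. Induction needs a nuclear gene to be transcribed and its product translated and imported, which cannot happen in this chamber. Cyanide simply reveals the oxidase already present.

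What about a mutant that starts with less capacity? The rule compares gains over each strain's own vehicle control, so a lower baseline will not by itself be counted as failed induction.

That leaves the scope of the conclusion. They will have tested antimycin, and their sentence is confined to antimycin. Saying that full induction requires Rtg3 also leaves room for other regulators and for indirect effects. A reproducible deficit with rescue is the evidence that such a statement needs.

They should adopt the rule as written and proceed with the planned galactose cultures.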